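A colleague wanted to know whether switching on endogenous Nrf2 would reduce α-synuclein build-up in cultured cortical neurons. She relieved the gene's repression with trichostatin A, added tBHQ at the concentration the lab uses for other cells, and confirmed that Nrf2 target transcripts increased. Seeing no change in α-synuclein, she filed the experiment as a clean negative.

The negative is premature, because target induction does not show that the activator was harmless. From about 10 µM, tBHQ stresses these neurons, possibly promoting enough aggregation to hide Nrf2's effect. She should find doses of tBHQ and CDDO-TFEA that induce Srxn1 equally in astrocytes, where Nrf2 is unrepressed, then compare Jun induction and survival in pure neuronal cultures. Around 250 nM, CDDO-TFEA generally activates strongly without either harm, and it lowers α-synuclein after de-repression. Once she has confirmed that window in her cells, she should rerun the experiment.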